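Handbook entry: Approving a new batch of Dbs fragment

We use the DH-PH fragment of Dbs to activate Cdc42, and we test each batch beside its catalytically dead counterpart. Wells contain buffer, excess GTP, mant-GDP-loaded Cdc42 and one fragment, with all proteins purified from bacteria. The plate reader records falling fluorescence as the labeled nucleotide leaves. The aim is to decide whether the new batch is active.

The usual baseline is the dead fragment, which can mislead in cells because its DH domain may displace endogenous exchange factors from inhibitory myosin II. Findings there vary, so check cellular work against tag alone. These wells contain no myosin or endogenous factors, so keep the usual baseline.

1. Match fragment concentrations, because rate depends on dose.
2. Fit each trace to a single exponential to obtain its rate constant.
3. Subtract the dead fragment's constant to remove spontaneous release.
4. Approve the batch if the difference is reproducibly positive, since that demonstrates activity.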